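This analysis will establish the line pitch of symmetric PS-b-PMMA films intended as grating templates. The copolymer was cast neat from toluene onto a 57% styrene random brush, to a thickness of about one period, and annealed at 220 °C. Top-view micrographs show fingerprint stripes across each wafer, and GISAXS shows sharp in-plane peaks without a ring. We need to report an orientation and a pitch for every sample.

The copolymer was cast neat, so the standard neutral range of 55–60% styrene applies to its lamellae. That guidance becomes unreliable in films rich in very short homopolymer, which probably collects at the substrate and changes the favored arrangement. These films contain no such additive.

We will therefore read the stripes and scattering as vertical lamellae, as expected on this brush. For each wafer, we will fit the primary in-plane peak q*, check that higher orders fall at integer multiples, and report the pitch as 2π/q* with its fitting uncertainty.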